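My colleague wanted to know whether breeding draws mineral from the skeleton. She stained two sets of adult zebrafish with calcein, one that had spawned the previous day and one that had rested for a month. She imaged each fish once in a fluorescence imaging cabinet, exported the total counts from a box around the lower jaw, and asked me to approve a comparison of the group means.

That comparison could mistake shed skin for lost mineral. Calcein labels the dead, keratinized tips of the jaw's breeding tubercles, which often come off after spawning. Their fluorescence vanishes within a day and takes 7–14 days to return, so your breeders could look dimmer with identical bone.

Reimage under a microscope that resolves the cones, locating them in reflected light from below and from the side. Exclude their discs and rows, including unstained ones and any surrounding glow. Measure the same remaining bone in both groups, and verify differences with micro-CT.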